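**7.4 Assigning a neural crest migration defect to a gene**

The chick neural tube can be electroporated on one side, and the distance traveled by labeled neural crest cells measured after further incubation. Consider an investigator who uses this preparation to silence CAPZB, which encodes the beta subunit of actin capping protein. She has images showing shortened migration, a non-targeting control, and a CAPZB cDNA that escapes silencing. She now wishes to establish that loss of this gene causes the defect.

Capping protein functions as an alpha-beta heterodimer, so the rescue should include a condition that supplies both chains. The beta cDNA alone relies on the embryo to provide enough free alpha chain. An intact alpha gene does not ensure this, and unpaired subunits may aggregate or be cleared. Failure of beta alone is therefore insufficient evidence of off-target silencing.

Begin by expressing beta in cultured cells with and without alpha. Compare the soluble fraction with the whole lysate, because total protein can look ample when little is usable. Then prepare the following groups, driving both cDNAs in the same crest cells at the same stage.

| Silencing construct | Added cDNA |
|---|---|
| Non-targeting | Empty vector |
| CAPZB | Empty vector |
| CAPZB | Resistant beta |
| CAPZB | Alpha |
| **CAPZB** | **Resistant beta and alpha** |
| Non-targeting | Alpha |
| Non-targeting | Resistant beta and alpha |

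The fifth group is the decisive addition, while the last two reveal harm from overexpression. Holding alpha constant, raise the beta dose in small increments and select the lowest that restores migration fully. Measure while control cells are still moving, since slow cells may eventually arrive.

Compare each rescue with the first two groups. If only the pair approaches normal migration, the result supports a specific, partner-dependent defect. Confirm that depleting the alpha subunit impairs migration similarly.

Examine mutant beta chains only after the wild-type pair works, retaining alpha and matching protein levels. Measure their solubility and capping activity separately, because abundant partner can hide poor stability. For complexes that are enzymes, also substitute an inactive catalytic subunit to test the need for catalysis.

This procedure is extrapolated from a different complex in mouse cortex. Where free partner is plentiful, one chain may suffice, and the third group will show whether that is so.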